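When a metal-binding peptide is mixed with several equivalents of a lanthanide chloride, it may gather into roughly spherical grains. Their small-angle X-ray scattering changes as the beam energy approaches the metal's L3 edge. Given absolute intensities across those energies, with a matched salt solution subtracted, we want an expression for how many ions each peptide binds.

Every lanthanide ion resonates, bound or otherwise, so

I = P[(Δρ + f′n_Ln)² + (f″n_Ln)²],

where P is the sphere scattering factor, Δρ the electron-density contrast, n_Ln the metal density, and f′ and f″ the anomalous corrections.

Subtraction leaves any salt accumulated within grains. With n₁ peptide·Lnₓ units and n₂ LnCl₃ units per volume, n_Ln = xn₁ + n₂. A homogeneous sphere therefore reports roughly x + n₂/n₁, potentially tenfold too high.

Instead, fit complex, salt and water as separate components, and report x alone. Because they share P, bound their densities and fractions physically, and verify x by analysing washed pellets.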